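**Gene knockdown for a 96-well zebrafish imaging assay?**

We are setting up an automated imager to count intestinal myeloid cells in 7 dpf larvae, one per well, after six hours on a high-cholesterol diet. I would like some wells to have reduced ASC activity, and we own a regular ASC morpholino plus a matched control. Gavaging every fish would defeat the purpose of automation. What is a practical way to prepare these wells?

Just add the morpholino to the medium. At 6 dpf, zebrafish take up enough for partial gut knockdown, and with ASC oligo this prevents myeloid accumulation after a cholesterol meal. You need no gavage or conjugate, and egg injections would be running out by your imaging day.

Incubate 6 dpf larvae in 20 µM oligo for 24 hours, then maintain that concentration throughout the six-hour feed, including after any medium change. Reserve wells on every plate for siblings treated identically with the matched control, and score the ASC wells against those.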